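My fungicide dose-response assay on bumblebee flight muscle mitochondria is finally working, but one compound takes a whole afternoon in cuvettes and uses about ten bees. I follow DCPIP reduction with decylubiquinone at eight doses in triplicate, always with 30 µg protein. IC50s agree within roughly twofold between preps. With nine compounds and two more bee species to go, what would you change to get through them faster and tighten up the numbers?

Assuming these are quinone-site fungicides, change the readout first. Decylubiquinone competes with them and can inflate IC50s unequally between species. Succinate:cytochrome c reductase uses endogenous quinone: assay freeze-thawed mitochondria with 10 mM succinate, 0.3 to 1 mM cyanide and 3 µM rotenone. Match preps by uninhibited activity rather than protein, since activity affects IC50.

Then move to a 96-well plate, read kinetically at 550 nm. Assuming your cuvettes hold 1 mL, start near 6 µg protein in 200 µL. Eight doses in triplicate then take about 150 µg, so ten bees should cover roughly four curves with controls.

Each plate fits three curves, leaving 24 wells for vehicle, a saturating malonate background and a reference fungicide curve. Keep DMSO constant at 1% or less. Preincubate with succinate and inhibitor for a fixed 10 to 15 minutes at assay temperature, since variable oxaloacetate inhibition adds scatter. Start with 50 µM oxidized cytochrome c from a multichannel, then read every 20 seconds for five to ten minutes. First check linearity with 3 to 12 µg protein and compare one compound in plate and cuvette, because lipophilic fungicides can stick to plastic.

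Some also inhibit complex III, so titrate each compound in each species with 20 mM glycerol-3-phosphate replacing succinate, bypassing complex II. A much higher IC50 points to complex II, while a similar one means both may contribute.

Twofold between preps is respectable, but you can tighten comparisons by testing every compound on the same preps. Make three independent pools per species, ideally from different colonies, and freeze single-use aliquots at −80 °C, which complex II tolerates well. Fit each pool separately and average the log IC50s, using threefold dilutions centred on the expected value.

If you have no plate reader, reduced-volume cuvettes in a cell changer will help. Drop to duplicates and spend the savings on independent preps.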